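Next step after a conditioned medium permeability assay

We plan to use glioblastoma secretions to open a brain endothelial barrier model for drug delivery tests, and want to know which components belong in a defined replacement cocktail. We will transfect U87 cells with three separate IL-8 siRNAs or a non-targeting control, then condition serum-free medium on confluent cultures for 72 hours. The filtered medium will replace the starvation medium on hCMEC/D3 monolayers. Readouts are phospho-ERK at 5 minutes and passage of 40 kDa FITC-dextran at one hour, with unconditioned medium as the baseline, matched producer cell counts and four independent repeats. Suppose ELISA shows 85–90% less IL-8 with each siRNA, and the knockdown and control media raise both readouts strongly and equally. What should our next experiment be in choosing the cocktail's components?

Confluent U87 cells left in the same medium for 72 hours can build up a great deal of IL-8, plausibly tens to hundreds of nanograms per millilitre. Its receptors respond at around nanomolar concentrations, and one nanomolar is only about 8 ng/mL. An 85 to 90 percent knockdown is a good test when the response falls with the amount of protein, but here the remaining tenth might still give a full effect, especially as you apply the medium undiluted.

Equal responses therefore do not yet justify leaving IL-8 out. It could be irrelevant, it could still be in excess, or its contribution could be hidden because something else, such as VEGF, already drives both readouts to their ceiling. Agreement between phospho-ERK and dextran passage does not separate these explanations, since both can saturate. The absolute concentrations from your ELISA will say more about this risk than the percentage reduction does.

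Several other explanations are already unlikely. The ELISA rules out failed knockdown, three agreeing siRNAs argue against an off-target effect that happens to compensate, and matched counts exclude unequal numbers of producer cells. Changing the medium can itself activate ERK within five minutes, but your unconditioned baseline gets the same handling.

Moving straight to fractionation or proteomics would be premature, because you would be judging candidates with an assay that may be unable to register even a tenfold loss of an active ingredient. I think saturation is a serious possibility, though I cannot tell from these results whether IL-8 is responsible.

Your next experiment should be a parallel dilution series of control and knockdown media, in threefold steps from neat to about 1 in 300, using unconditioned medium as the diluent and dextran passage as the deciding readout. Include a knockdown arm with recombinant IL-8 restored to the control concentration before dilution. If the knockdown medium loses activity sooner and the added IL-8 restores it, IL-8 belongs in the cocktail. If the curves overlap throughout their falling portion, leave it out and move on to other components.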